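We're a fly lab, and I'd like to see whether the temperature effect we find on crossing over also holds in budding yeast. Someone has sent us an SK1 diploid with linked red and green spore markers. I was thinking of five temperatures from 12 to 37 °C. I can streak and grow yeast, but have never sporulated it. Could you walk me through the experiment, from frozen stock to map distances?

Grow all the cells at 30 °C, split them among temperatures only when they enter sporulation medium, and score tetrads by fluorescence. Sporulate on plates, because at 37 °C SK1 can do well on agar yet make almost no asci in liquid. Use them at every temperature so that method and temperature aren't confounded. I'd pilot 12, 18, 25, 30 and 37 °C, since 12 °C will be slow and tetrad yield at either extreme is uncertain for your strain. Ask the sender for the expected distance and whether both markers are on the same homolog.

Patch the stock onto YP glycerol overnight to select respiring cells, then streak on YPD for two days. Use fresh colonies, because SK1 sporulates on old plates. Grow three separately overnight in 10 mL YPD as replicates. Pellet gently for two minutes and resuspend each in 900 µL sterile water. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, with quarter-strength supplements for any auxotrophies. Have the plates already at the test temperature, and keep them humid but unsealed, as sporulation needs plenty of air.

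Allow ten days, harvesting earlier only if a time course shows that the percentage of asci has plateaued. If an extreme gives too few tetrads, move it in to 15 or 33 °C. Scrape a quarter of each lawn into 1 mL water. Sonicate briefly to separate clumps, then image in brightfield, red and green. Score about 500 four-spored asci per plate, keeping those where each colour segregates 2:2.

With both markers on one homolog, parental ditypes (PD) have two dual-colour and two dark spores. Tetratypes (T) have one dual-colour, one red, one green and one dark, and nonparental ditypes (NPD) have two red and two green. Swap PD and NPD if the markers are on opposite homologs. The Perkins distance in cM is 100 × (T/2 + 3 × NPD) divided by total tetrads. Calculate it per plate and compare temperatures across replicates.

Record sporulation efficiency and excluded asci too, since at the extremes you're measuring only the cells that finished meiosis.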